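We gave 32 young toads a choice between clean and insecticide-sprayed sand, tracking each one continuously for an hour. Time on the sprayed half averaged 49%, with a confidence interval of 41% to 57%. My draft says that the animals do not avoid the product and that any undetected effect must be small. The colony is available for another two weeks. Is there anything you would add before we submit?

Early positions largely reflect where toads happen to sit or explore, while their choice of resting place may take hours to appear. An even split at first is therefore compatible with strong avoidance over a day, well outside your interval. Change the draft to say that none was detected within one hour, which was too short to decide. Then rerun for 24 hours with infrared night lighting. Scoring quarter-hourly is sufficient, as length matters far more than frequency. Test individual occupancy percentages against 50%, and extend recording if cumulative occupancy keeps drifting.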